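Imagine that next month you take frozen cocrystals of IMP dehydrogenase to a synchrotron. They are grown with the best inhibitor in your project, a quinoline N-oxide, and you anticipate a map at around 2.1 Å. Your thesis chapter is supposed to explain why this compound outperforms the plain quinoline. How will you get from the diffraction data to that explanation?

Look for the oxygen in a map that knows nothing about your ligand. Take the waters out of the pocket and compute the difference density before you build. If you have been impatient and built already, use a simulated-annealing omit map.

Why bother, when the chemist can draw you the molecule? Because a quinoline N-oxide can show up in such a structure with its oxygen on a ring carbon. The X-rays may be responsible, or the conversion may come earlier, but this check works either way. Impose the drawing on that density and you have an atom about two and a half ångströms from where it belongs, with restraints making everything look presentable.

Now, which way round is the ring? Use its shape and its substituents, and convince yourself that it cannot be flipped. Only then read off the oxygen. If its density joins the nitrogen, you keep your N-oxide. If it lies 1.2 to 1.4 ångströms from the carbon next door, that signals migration. If there is none, you have no verdict.

Say it seems to have moved. Give each isomer its own restraints, about 1.30 ångströms for N–O and 1.24 for the quinolone carbonyl, and treat them identically in refinement. Please don't ask R-free to notice one atom. Ask which model leaves cleaner local difference density, a sensible oxygen B-factor and reasonable hydrogen-bond partners.

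And your chapter? You cannot credit the N-oxide's potency to contacts made by a relocated oxygen. To pursue the intact complex, wash some unexposed crystals and compare them with fresh stock by HPLC, since intact mass is blind to isomers. If the isomer is there, it forms without the beam. If you find just N-oxide, suspicion falls on the beam, and a lower-dose dataset is your first thing to try.

When the map leaves the question open, stay with the supplied compound and say so. Otherwise, deposit what you see, and tell your reader both what went in and what you modeled.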